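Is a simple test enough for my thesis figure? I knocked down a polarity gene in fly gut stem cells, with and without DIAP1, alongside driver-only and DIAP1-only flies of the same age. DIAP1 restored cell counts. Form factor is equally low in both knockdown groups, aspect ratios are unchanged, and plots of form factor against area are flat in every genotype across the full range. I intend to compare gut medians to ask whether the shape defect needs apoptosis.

Yes, go ahead. Trouble comes when DIAP1 enlarges cells and bigger cells are more convoluted, so that extra size masquerades as a surviving defect. Your flat plots show that shape is unrelated to area in these samples, so selecting cells by size would only discard data.

Keep every cell and run Mann–Whitney tests on your gut medians, comparing knockdown plus DIAP1 with each single manipulation. If its form factor stays below DIAP1 alone and close to knockdown alone, the defect probably does not depend mainly on apoptosis, though other death mechanisms could contribute.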